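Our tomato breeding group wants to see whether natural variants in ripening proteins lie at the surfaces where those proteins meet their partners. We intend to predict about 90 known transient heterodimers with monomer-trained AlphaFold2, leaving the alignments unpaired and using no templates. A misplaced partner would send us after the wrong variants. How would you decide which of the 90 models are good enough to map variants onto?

Most people would start by keeping the models with high interface pLDDT. Across different transient pairs, though, that works only about as well as pTM, and interface energy after relaxation is better at rejecting misplaced partners. Start with energy for your tomato proteins.

Prepare the structures in Rosetta FastRelax, holding backbone and side chains to their initial coordinates with constraints that don't ramp down. Allow input side chains, extra rotamers, hydrogen optimisation and His/Asn/Gln flips. Score the results in InterfaceAnalyzer using REF15, and favour the most negative cross-interface binding energies.

Not every lab sees the same advantage, so also predict 20–30 solved transient complexes resembling yours, including plant examples where available. Grade them by CAPRI criteria, and see how energy compares with interface area, interface pLDDT and pTM on ROC AUC, bootstrapped by complex. Try a limit of −16 Rosetta units on these before applying it to the ripening proteins. Unless a simpler measure is clearly just as good, map your variants onto the models that meet the tested energy limit.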